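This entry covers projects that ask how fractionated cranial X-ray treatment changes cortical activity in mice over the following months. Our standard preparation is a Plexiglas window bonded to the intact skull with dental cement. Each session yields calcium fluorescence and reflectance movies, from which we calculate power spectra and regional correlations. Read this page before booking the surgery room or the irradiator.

1. Allocate age-matched animals randomly to radiation or sham anesthesia. The unirradiated cohort takes the place of pretreatment imaging.
2. Finish every fraction before fitting any window. This step matters most, because exposure can impair an installed window and imitate neural decline. A before-and-after design would count that as injury, even with shams, whose windows escape the beam.
3. Operate on both groups about 7–14 days after the final fraction, as scalp condition and weight allow. This gap is for recovery and has not been validated.
4. Let the mice heal, then habituate them to head fixation for a week to reduce stress and movement.
5. Record both groups around 28, 56, and 84 days after treatment ends, so that aging of mice and implants affects them equally.
6. Log raw fluorescence, reflectance, and vessel sharpness at fixed settings to catch optical changes. Correct for hemoglobin absorption before comparing groups, since blood alters fluorescence.

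Support for this precaution is preliminary. Exceptions require showing that exposed and unexposed windows remain optically equivalent in living animals for the whole follow-up.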